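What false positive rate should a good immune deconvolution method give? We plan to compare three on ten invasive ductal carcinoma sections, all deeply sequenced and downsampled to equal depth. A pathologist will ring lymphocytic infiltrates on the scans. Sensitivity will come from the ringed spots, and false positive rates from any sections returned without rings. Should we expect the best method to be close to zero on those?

Best answer. Uneven sequencing depth is the stock worry when comparing sections, but you will have equalised it.

Consider, though, how a sample qualifies as your negative control: nobody reports anything in it. That can mean either that it is empty or that its contents escaped notice. When a control secretly contains the target, an accurate assay appears contaminated with errors and an insensitive one appears clean.

Your ringless sections are such controls. Pathologists' annotations can omit whole dense infiltrates, including on slides where they mark nothing. So the best method needn't be near zero, and could have the highest apparent false positive rate of the three. You would then reject it for being right. The evidence is too thin to say how many sections will be affected.

Verify those sections before using them as negatives. View the expression estimates beside an image-based lymphocyte map, and be suspicious wherever both are high. From all three methods, pool unringed spots that exceed their slide's third quartile plus 1.5 times the interquartile range. Add a matching number of random spots, and ringed spots from the other sections. Give the shuffled, spot-sized crops to a second pathologist for low, middle or high grading, withholding groups and predictions and fixing the positive grade in advance. If candidates surpass the random spots on a one-sided rank-sum test and resemble the ringed ones, infiltrates have been missed. Report rates with the original labels, with reviewed spots corrected and with disputed spots left out, and leave the ranking open if these disagree.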